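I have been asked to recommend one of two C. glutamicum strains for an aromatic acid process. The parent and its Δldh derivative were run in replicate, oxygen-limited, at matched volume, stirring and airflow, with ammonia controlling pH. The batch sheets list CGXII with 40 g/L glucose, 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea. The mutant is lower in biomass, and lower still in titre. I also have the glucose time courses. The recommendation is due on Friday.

Urea is already on the batch sheets, at the standard CGXII level. That matters because an oxygen-limited Δldh strain can lose about half its growth when urea is left out and ammonia controls pH. Possible reasons are that less acid calls in less ammonia, and that the CO2 from urea is missing. With such a recipe, I would add urea and repeat the comparison before judging the strain.

These vessels all received it, so its omission cannot explain the deficit. Oxygen supply was matched as well. I can treat the poor growth as a cost of the deletion under our conditions. Restricted NAD+ regeneration is a reasonable interpretation, although these measurements do not prove it.

I will do the ordinary comparison, tabulating titre, product per glucose consumed and product per litre per hour at a common time, with the spread between replicates. Since titre fell further than biomass, the mutant also makes less per gram of cells. I expect to recommend the parent, and I see no need for extra medium trials.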